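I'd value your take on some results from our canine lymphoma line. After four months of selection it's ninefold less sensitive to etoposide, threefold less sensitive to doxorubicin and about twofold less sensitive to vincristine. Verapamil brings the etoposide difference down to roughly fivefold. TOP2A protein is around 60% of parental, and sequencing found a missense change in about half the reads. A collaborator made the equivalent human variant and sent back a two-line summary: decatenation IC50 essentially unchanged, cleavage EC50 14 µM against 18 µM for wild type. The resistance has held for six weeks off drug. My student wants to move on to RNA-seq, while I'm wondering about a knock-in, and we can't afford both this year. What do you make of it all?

It looks like modest efflux plus a larger change at the drug target, and I'd lean towards the knock-in. First, though, ask your collaborator for the gels and unnormalised cleavage curves, because that summary doesn't clear the variant.

Etoposide kills by trapping TOP2 on DNA, so an unchanged decatenation IC50 says little. EC50s of 14 and 18 µM are effectively the same, but they only locate each curve's midpoint. The variant could trap far less DNA at its plateau and still give that number. You need maximum cleavage at matched enzyme amounts, along with drug-free cleavage and activity.

The vincristine shift and partial verapamil reversal suggest that P-glycoprotein contributes about twofold. Check with rhodamine 123 efflux, with and without tariquidar, and ABCB1 qPCR. Reduced TOP2A probably explains some of the remaining fivefold, though I doubt all of it. If the variant is heterozygous and traps poorly, however, normally sensitive enzyme could be down to about 30% of parental, which makes that much resistance more plausible. Stability off drug fits this without proving it. Confirm that the variant is expressed in cDNA and absent from the parental line, and sequence a few single-cell clones, since half the reads could also mean a mixed population.

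If the variant's plateau is clearly lower, do the knock-in. Make it heterozygous in the parental line, and compare two or three clones with unedited clones from the same procedure. Expect only part of the ninefold shift. Correcting the allele in the resistant line is a good alternative if you mainly want its contribution in that background.

If cleavage really is normal, knock TOP2A down to about 60% in parental cells and compare trapped complexes in both lines by ICE or RADAR assay with efflux blocked. Should reduced TOP2A fall short, especially if the resistant cells survive equal amounts of trapping, your student's RNA-seq becomes the better use of the money.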